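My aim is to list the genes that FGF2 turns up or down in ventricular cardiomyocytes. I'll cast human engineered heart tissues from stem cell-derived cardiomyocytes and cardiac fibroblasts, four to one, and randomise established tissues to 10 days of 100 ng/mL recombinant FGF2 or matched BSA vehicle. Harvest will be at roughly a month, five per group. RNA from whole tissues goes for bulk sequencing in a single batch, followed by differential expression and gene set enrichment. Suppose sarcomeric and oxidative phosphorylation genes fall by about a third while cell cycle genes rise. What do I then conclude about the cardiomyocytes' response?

Reading differential expression as gene regulation works best in a uniform cell population, or in tissue whose composition stays the same between conditions. Bulk sequencing measures each transcript's share of the total RNA, so it relies on each cell type contributing a steady proportion. These tissues are unlikely to meet that requirement. FGF2 is a strong mitogen for cardiac fibroblasts, whereas month-old stem cell-derived cardiomyocytes divide comparatively little. Casting at four to one and randomising equalise the starting mixture, but the treatment itself can then change it.

The shift needed is well within reach. As a rough illustration, assume equal RNA per cell and controls that remain 80% cardiomyocyte. If treated fibroblasts expand 3.5-fold, the cardiomyocyte share falls to about 53%, lowering every cardiomyocyte-specific transcript by a third with no change inside any cardiomyocyte. That takes fewer than two extra doublings in ten days at 100 ng/mL. Larger, RNA-rich cardiomyocytes would raise the expansion required, while activated fibroblasts making more RNA would lower it. Oxidative phosphorylation genes would fall too, because cardiomyocytes are much richer in mitochondria, and dividing fibroblasts would supply the cell cycle transcripts. Gene set enrichment would only restate the same shift. FGF2 could also cause some real cardiomyocyte dedifferentiation or cycling, but that would produce much the same bulk pattern.

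The likeliest reading is therefore fibroblast expansion diluting the cardiomyocyte RNA, and the list cannot be reported as genes that FGF2 regulates in cardiomyocytes. A fairly uniform fall in cardiomyocyte markers alongside a rise in fibroblast markers such as PDGFRA and TCF21 would support dilution. Obtaining the intended list requires single-nucleus sequencing with comparisons within cardiomyocytes, or sequencing of sorted cardiomyocytes or their nuclei. Cell counts and EdU or Ki-67 staining with cell type markers would show which population is dividing.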